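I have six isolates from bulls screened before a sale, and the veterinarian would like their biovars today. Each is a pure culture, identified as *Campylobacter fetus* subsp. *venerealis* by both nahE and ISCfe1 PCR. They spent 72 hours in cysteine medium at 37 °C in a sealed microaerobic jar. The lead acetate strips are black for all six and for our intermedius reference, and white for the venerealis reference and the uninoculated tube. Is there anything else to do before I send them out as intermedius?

You can send them out as biovar intermedius today.

The three-day reading causes trouble when an isolate leaves its strip white. Around a fifth of intermedius isolates produce H₂S too slowly to register by then, which is why an unknown with a white strip is held to day five and, if unchanged, examined by L-cysteine transporter PCR. All six of yours have already blackened their strips. There is no negative to resolve, and further incubation could not alter the assignment.

The usual conditions for trusting a positive are also met. Having both PCR markers guards against confusion with subspecies *fetus* or *C. hyointestinalis*, which can also make H₂S. Pure cultures and a white uninoculated tube argue against contamination, and both references behaved as expected.

Record the control results and word each report as follows: "*Campylobacter fetus* subsp. *venerealis* biovar intermedius was identified by nahE and ISCfe1 PCR and by H₂S production in cysteine medium, detected with lead acetate at 72 hours." Tell the veterinarian that these bulls carry the agent of bovine genital campylobacteriosis.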